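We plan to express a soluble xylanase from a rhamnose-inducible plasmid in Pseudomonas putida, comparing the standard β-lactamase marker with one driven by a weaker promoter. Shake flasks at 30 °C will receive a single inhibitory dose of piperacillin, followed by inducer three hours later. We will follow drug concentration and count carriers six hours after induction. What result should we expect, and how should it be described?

Comments: One promoter swap will have two effects, and where either could deliver an improvement, the intended one is easily given too much credit. Here the drug should last longer while the cells also make less enzyme, so better retention could be misreported as better selection.

In induced E. coli T7 cultures, reducing β-lactamase translation can raise retention equally with or without ampicillin, probably by easing burden. Your host, drug and promoter change are different, so suspect a similar result, but don't credit either cause before checking.

1. Grow both constructs with and without piperacillin, each with and without rhamnose.
2. Measure retention at induction, every few hours and overnight, on plates that kill only plasmid-free cells.
3. Compare the weak marker's gain in the two media.
4. Invoke selection only if the gain drops without drug. If it persists undiminished, describe it as independent of selection and probably due to burden.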